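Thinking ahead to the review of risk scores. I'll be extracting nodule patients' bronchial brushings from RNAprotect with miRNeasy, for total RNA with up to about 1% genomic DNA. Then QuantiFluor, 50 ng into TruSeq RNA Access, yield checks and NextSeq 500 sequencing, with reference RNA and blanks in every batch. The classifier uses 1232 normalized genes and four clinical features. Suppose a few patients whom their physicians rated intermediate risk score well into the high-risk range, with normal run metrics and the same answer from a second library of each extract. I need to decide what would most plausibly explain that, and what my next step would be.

Let's imagine these scores are wrong and trace them backwards. A second library makes a preparation accident unlikely, but it inherits everything in the extract, and neither reference RNA nor blanks can see that.

Genomic DNA is one candidate, since exon probes can capture it. At 1%, though, we have about 0.5 ng in our input. Only roughly 1–2% of that is coding, giving 5–10 pg against roughly 1–2 ng of messenger RNA. Long double-stranded DNA also converts poorly in a stranded RNA preparation. We might add a few counts to nearly silent genes, but moving a 1232-gene score well across a boundary would take a substantial, coordinated shift. This amount is very unlikely to provide it.

Further back, a swapped specimen or mistyped clinical feature would also reproduce perfectly. Either could move a score a long way, but they are uncommon with ordinary tracking, and nothing here points to them.

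Then we ask whether the disagreement needs a fault at all. The physicians couldn't see airway gene expression, and the classifier exists to add that information. Moving some intermediate-risk patients upwards is expected.

Most plausibly, then, we have valid reclassifications driven by these patients' expression profiles and clinical features. We should confirm identity and clinical entries during the review, then report the scores to the treating physicians for high-risk nodule work-up, usually consideration of tissue diagnosis. DNase treatment or a third library isn't warranted. High risk still isn't a diagnosis, so pathology or follow-up will settle who has cancer.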